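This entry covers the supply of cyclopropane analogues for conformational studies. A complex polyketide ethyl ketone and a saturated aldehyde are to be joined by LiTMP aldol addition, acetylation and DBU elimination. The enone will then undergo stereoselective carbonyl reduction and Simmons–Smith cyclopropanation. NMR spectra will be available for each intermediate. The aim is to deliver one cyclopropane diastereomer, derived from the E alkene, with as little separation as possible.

1. Control geometry when forming the enolate. Cyclopropanation preserves alkene geometry, so Z enone leads to a different diastereomer. DBU does not ensure E: enolization above −30 °C gives around 3:1 E/Z, a rough figure from few examples.
2. Add LiTMP (2 equivalents) dropwise in THF at −78 °C. Hold for 30 minutes, then at −50 °C for 20 minutes, which gives excellent E selectivity. Use an internal probe, because no repair for overwarming is established.
3. Recool to −78 °C and add aldehyde (1.5 equivalents) dropwise. After 2 hours, quench with aqueous bicarbonate, chromatograph and pool the diastereomers.
4. Install the leaving group with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF for 30 minutes at 0 °C. Eliminate with DBU (35 equivalents) in THF overnight at room temperature. Follow each reaction with pH 7 buffer and purification.
5. Pilot each new substrate beside an otherwise identical run enolized above −30 °C, because sensitivity may differ. Compare the crude enones by NMR. If warming raises Z, require cold enolization for everything destined for cyclopropanation.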